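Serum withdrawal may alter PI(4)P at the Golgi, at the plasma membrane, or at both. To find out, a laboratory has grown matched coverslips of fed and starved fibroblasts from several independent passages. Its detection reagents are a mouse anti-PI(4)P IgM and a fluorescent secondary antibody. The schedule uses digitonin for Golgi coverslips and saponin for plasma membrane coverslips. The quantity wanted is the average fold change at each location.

Keep the two preparations, and compare starved with fed cells within each. This follows from how the fluorescence arises.

To a first approximation, the intensity in a compartment is I = B + kL. Here B is background, L is the available lipid, and k describes how well that pool is preserved, reached and bound by a particular reagent under a particular protocol.

A single preparation serves both compartments only if k is usefully large in both. That holds for recombinant SNAP-P4C applied in 0.5% saponin on ice after warm paraformaldehyde and glutaraldehyde fixation. With that probe, dividing samples needlessly discards within-cell information. This laboratory, however, is using an antibody. Its k is small at the Golgi under the saponin protocol and small at the plasma membrane under the digitonin protocol, so each pool needs its own preparation.

Within one protocol, k should be about the same in both conditions. Subtracting B and dividing therefore cancels it:

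Fold change = (starved I − starved B)/(fed I − fed B).

The procedure follows directly.

1. Allocate fed and starved coverslips from every passage to both preparations.
2. Fix and stain each pair side by side with the established antibody protocol for its compartment, including a marker and a control without primary antibody.
3. Image each pair at identical, unsaturated settings.
4. Measure Golgi masks in digitonin samples and plasma membrane masks in saponin samples.
5. Subtract background, average the cells, and calculate one fold change per pool per passage.
6. Summarize those values across passages with confidence intervals.
7. Check that signal follows lipid by treating spare coverslips for 30 minutes with 100 nM PI4KIIIβ-IN-10 for the Golgi or GSK-A1 for the plasma membrane.

Because k does not cancel between protocols, their raw brightness cannot be compared. The two separate fold changes answer the question as posed.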